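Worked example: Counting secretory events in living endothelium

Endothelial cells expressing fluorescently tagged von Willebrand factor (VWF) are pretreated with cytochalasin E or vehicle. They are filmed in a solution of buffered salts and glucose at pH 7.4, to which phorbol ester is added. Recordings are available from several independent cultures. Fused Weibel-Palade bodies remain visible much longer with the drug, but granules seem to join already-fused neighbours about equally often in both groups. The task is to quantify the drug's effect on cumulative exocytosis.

Such recordings arise because tagged VWF is packed into granules and changes appearance on fusion. The elongated granule rounds up, then fades as its cargo leaves. A cumulative event is seen when a second granule fuses with one that has already opened.

These counts can mislead when anti-VWF antibody is present during stimulation. Antibody traps the cargo, and in combination with actin disruption it greatly increases cumulative fusion, probably by stalling clathrin-mediated membrane retrieval. Such experiments need drug and vehicle tested both with and without antibody. Medium acidic enough to prevent VWF unfurling can obstruct release in a similar way.

Here the signal comes from the tagged protein, and the bath is neutral and contains no antibody. The ordinary two-group comparison is therefore appropriate.

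1. Code the recordings so that the scorer does not know the treatment, and use the same observation period for all.
2. Mark each fusion event and note its time and position.
3. Call an event cumulative only if the granule joins one that fused earlier. Count adjacent sites that remain distinct as separate events.
4. For each culture and condition, divide cumulative events by all fusion events.
5. Subtract the vehicle fraction from the drug fraction within each culture. Report the mean difference and its confidence interval, treating cultures as the replicates.
6. Measure how long fused granules persist, and report this as a separate outcome.

If the difference is near zero and the interval is narrow, conclude that cytochalasin prolongs the fused state without appreciably increasing cumulative exocytosis. There is no contradiction in this. Granules lacking actin support can stay open for five minutes or more while their neighbours release independently, because persistence alone is not enough to promote fusion between them.

Two limits apply. Emptied granules become invisible, so live imaging gives lower fractions than electron microscopy, and serial sections labelled after fixation provide a useful check. The evidence also comes mainly from one cell type stimulated with phorbol ester. For a stimulus that recruits no actomyosin ring, repeat the comparison before assuming the same outcome.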